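Does the background stay still when a receptor is blocked? Fucoidan is used to stop macrophages taking up protein-coated nanoparticles through scavenger receptors. Yet at saturating doses without serum, it can increase uptake of bare polymer particles, for unknown reasons. That increase may conceal the blockade. In general, a blocker's effect is the net result of every route that it alters.

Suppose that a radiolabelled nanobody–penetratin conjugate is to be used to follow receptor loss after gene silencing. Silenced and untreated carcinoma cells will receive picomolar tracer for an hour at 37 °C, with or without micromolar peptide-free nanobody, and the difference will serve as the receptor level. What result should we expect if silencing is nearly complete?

As with the particles, two routes feed one signal, and the calculation trusts the blocker to alter only one. The free nanobody corresponds to fucoidan, and receptor-independent sticking to bare-particle uptake. The analogy cannot supply the direction, which here is the opposite: free nanobody can reduce the conjugate's binding to nominally receptor-negative cells, possibly because the nanobody portion makes nonspecific contacts of its own. Some blockable signal may therefore survive excellent silencing, making the knockdown look incomplete.

Blockable binding is thus neither necessarily receptor binding nor a safe minimum for it. Include a knockout of the same line, with and without blocker, matching cell amount, concentrations, time and temperature. Deduct its drop from each of the others.

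For illustration, take drops of 24, 8 and 6 percentage points of added activity in untreated, silenced and knockout cells. The uncorrected calculation leaves 8/24, or a third, of the receptor. The correction, which is reasonable but unvalidated, leaves (8 − 6)/(24 − 6), or roughly a ninth.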